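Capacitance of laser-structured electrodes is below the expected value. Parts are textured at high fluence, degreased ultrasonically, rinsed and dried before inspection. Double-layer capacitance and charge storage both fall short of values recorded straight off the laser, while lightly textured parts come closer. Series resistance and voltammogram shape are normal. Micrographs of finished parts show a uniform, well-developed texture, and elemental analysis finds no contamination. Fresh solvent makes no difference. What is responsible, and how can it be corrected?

Ultrasonic degreasing is most likely stripping the redeposited nanoparticles that supply much of the area at high fluence, and breaking off some of the texture itself. This happens on platinum-iridium and needs checking on other metals. The coarse pattern survives, so micrographs taken only after cleaning look normal.

1. Exclude trapped air by wetting a finished part with isopropanol, exchanging into water and electrolyte without drying, and remeasuring. If capacitance recovers, add this prewetting step.
2. Otherwise, split a fresh batch between sonication and still soaking, comparing capacitance and high-magnification micrographs of identical spots before and after. Loss only with ultrasound confirms the cause.
3. Degrease before texturing, then use only soaks and gentle rinses. Affected parts need retexturing.

Where particle shedding is unacceptable, as in implants, try a CO₂ snow jet, which clears loose particles with less texture loss. Failing that, sonicate and use lower fluence with more passes. Either way, base the specification on cleaned parts.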